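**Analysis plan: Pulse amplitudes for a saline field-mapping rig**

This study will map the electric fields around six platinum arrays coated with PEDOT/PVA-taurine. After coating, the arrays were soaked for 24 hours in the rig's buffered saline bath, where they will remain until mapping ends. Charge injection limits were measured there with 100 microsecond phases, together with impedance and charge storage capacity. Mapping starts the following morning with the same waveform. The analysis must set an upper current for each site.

We will use the measured injection limits without adjustment. An early value can be too high when this coating is subsequently dried and sterilised with ethylene oxide, which calls for new pulse measurements after rehydration. These arrays stay in one bath throughout, so the existing readings describe them as they will be used.

Each site's upper current will equal its injection limit multiplied by its geometric area and divided by 100 microseconds. Mapping currents will stay below that value, and we will summarise performance using array means and their spread.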